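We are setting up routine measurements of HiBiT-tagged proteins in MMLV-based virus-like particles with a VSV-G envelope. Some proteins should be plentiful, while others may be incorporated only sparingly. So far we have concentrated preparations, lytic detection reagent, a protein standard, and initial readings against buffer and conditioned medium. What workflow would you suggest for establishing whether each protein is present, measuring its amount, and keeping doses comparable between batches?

Judge every tagged preparation against matched particles that lack the tag. MMLV/VSV-G particles can produce lytic signal of their own even when buffer and untransfected medium read negligibly. This hardly matters for samples around a hundredfold above untagged particles, but it can account for all the apparent signal from a scarce protein. Weak complementation of LgBiT by particle proteins is an unproven explanation, and you need to measure the level in your own system.

1. Produce about three independent untagged preparations alongside the tagged ones, ideally with identical cargo apart from HiBiT. Concentrate everything in the same way.
2. Quantify particles by a method unrelated to the tag, such as p30 capsid ELISA.
3. Load both types onto one plate, undiluted and at tenfold and hundredfold dilutions, with buffer and standards.
4. Subtract buffer throughout and select readings within the linear range.
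5. Calculate S = T − U × (Pt/Pu). T is the tagged reading at particle input Pt, and U is the untagged reading at input Pu.
6. Scale the untagged readings to Pt and find their standard deviation across preparations. If S exceeds three times that value, convert S with the standard curve. Otherwise, record the protein as undetected above particle background.
7. Verify weak positives independently, for instance by cargo immunoblot. Good replicates and proportional dilution are insufficient, because background can show both.
8. Before claiming packaging, perform protease protection or fractionation on tagged and untagged particles. Background arising inside particles could otherwise pass for protected cargo.

For batch matching, use particles with the tag on VSV-G and set dose volume = reference volume × (reference signal/batch signal). This equalizes relative envelope abundance and does not measure cargo.

Finally, establish background afresh if you change assay format. Untagged particles can read near baseline in live LgBiT-expressing cells while still giving clear signal after lysis.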